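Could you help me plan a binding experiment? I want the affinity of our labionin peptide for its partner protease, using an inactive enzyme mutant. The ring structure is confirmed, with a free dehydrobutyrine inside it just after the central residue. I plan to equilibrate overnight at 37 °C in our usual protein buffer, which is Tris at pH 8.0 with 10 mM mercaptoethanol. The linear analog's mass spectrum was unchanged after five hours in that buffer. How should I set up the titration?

Remove the thiol before titrating, or you may measure an adduct's affinity. The linear analog cannot establish stability, because labionin can activate neighboring dehydrobutyrine despite the crowding, probably through local distortion. Most of your cyclic ligand could react within five hours.

This is not established across scaffolds, so incubate both peptides at 10 µM in your current buffer at 37 °C and check for +78.01 Da at one and five hours. Growing adduct need not indicate defective rings. Then titrate fresh peptide in thiol-free buffer and confirm its mass afterward.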